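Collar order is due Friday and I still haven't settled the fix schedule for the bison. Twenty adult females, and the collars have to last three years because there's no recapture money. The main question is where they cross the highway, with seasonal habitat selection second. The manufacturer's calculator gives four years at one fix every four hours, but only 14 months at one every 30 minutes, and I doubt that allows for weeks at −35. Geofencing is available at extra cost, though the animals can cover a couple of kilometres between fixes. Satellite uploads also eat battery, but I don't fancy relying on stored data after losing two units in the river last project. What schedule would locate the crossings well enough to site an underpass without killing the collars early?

I'd buy the geofence and run six-hourly fixes away from the highway, switching to 30 minutes within about 2 km of it. Six-hourly is enough for seasonal habitat selection, and repeated half-hourly crossings should narrow the favoured stretches to several hundred metres.

Your battery margin is thin. Interpolating from the calculator's figures, an average of six fixes a day gives 48 months, eight gives 43 and twelve gives 36. Taking off 25% as a planning allowance for cold, you can afford about six a day, so each cow can spend only about 5% of her time on the fast schedule. At 10%, expect nearer 32 months.

Before Friday, use existing sightings to judge how long they spend near the road, and have the manufacturer model that schedule with your winter temperatures and uploads included. Ask about a larger battery, which bison can usually carry and which I'd buy before any other extra.

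The fence normally triggers only when a fix lands inside it, so you will miss some quick crossings. Widening it catches more but costs battery. Get two-way programming, review usage after the first month and then quarterly, and turn off fast fixes for cows that loiter by the road. Keep the uploads, batched every two or three days with immediate mortality alerts, and confirm that every fix gets transmitted.

If the herd lives beside the highway, skip the geofence. Run four-hourly fixes and rotate 30-minute bursts among cows in different groups during the crossing season. Each month of bursts uses about three and a half months of normal battery life, so without the larger battery I'd confine them to five collars and accept losing those early.

For siting, use only crossings bracketed by fast fixes, and count cows travelling together as one event. Then check the leading stretches with snow tracking, cameras and collision records, which also reveal crossings the collars missed.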